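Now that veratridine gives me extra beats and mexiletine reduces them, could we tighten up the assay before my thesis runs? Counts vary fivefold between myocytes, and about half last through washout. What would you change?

I'd make each myocyte its own control and use a shorter, milder exposure. Fivefold variation is unsurprising near the threshold for extra beats. Losing cells before washout ends suggests calcium overload. Persistent extra beats probably reflect slow veratridine washout plus lingering overload, although retention in tubing can contribute.

Run a pilot at a quarter, half and all of your current concentration. If those are all well above 20 nM, extend the series down to about there, since sodium builds up with each beat and that can be enough in adult mouse cells at 1 Hz. The threshold depends on your preparation, so choose the lowest dose that gives countable events in most cells and lets them survive the whole protocol.

Veratridine binds open channels, so fix the number of paced beats as well as the exposure time. A reasonable start is two minutes of baseline at 1 Hz, three minutes of drug, then a 30 second pause. Score extra beats per 100 stimuli in the last paced minute, and count events during the pause separately. Keep temperature, flow and bath calcium constant, pace at about 1.5 times threshold, and use quiescent, striated rods within four to six hours of isolation.

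To sort out the washout, extend it to 10 to 15 minutes and follow diastolic calcium or resting length. Gradual recovery suggests slow reversal, whereas progressive shortening and waves suggest injury, which calls for less exposure. If fresh cells develop extra beats in the rinsed chamber, you have carryover, so clean it and replace the tubing. Use a new coverslip for every exposure.

If reversal remains incomplete, drop washout as a requirement. Compare veratridine followed by added mexiletine against veratridine followed by added vehicle at identical times, which separates drug action from drift. If the response never plateaus, pretreat separate cells with mexiletine or vehicle instead. Check capture throughout, since mexiletine also reduces excitability.

Before the thesis runs, fix your exclusion rules, randomize treatments within each heart, and score blind. Report the proportion of cells responding alongside the counts, and use a negative binomial mixed model with cells nested within animals, taking animal numbers from the pilot. Freeze single-use aliquots from one veratridine lot to cover the whole series.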